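A rinse with concentrated betaine can strip lightly crosslinked enzyme from zeolite particles, even though ordinary washes leave it bound. Someone assaying only the particles might think that the enzyme had been destroyed, but the missing activity is in the liquid.

Microneedle patches pressed into skin can also come loose. Held under a drug solution by only a loose weight, they may lift out and deliver nothing, so the drug appears unable to cross. Both attachments are adequate during setup and fail during the test.

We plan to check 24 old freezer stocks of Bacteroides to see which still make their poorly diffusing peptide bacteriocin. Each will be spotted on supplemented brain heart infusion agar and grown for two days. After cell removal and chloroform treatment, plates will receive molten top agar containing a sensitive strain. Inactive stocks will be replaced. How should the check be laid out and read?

This check also brings liquid onto something that may be too weakly attached to resist it. The peptide, like the enzyme or the patch, is presumed to stay where it started. If the top agar moves it, a failed stock could pass on its neighbor's activity. Enzymes can be crosslinked further and patches clamped, but here the practical course is to allow for movement.

These peptides can clear streaks and separate islands far from the producer, probably because pouring spreads them. Such clearing can be real, but its position cannot tell you which stock is responsible.

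1. Give each stock its own plate, and include a producer-free plate.
2. Mark the footprint before removing cells.
3. Pour without swirling, and note the direction.
4. Examine the entire lawn, recording clearing of any shape. Similar gaps on the control suggest faulty overlays.
5. Repeat, pouring from another side, and pass stocks whose inhibition recurs, even if its outline differs.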